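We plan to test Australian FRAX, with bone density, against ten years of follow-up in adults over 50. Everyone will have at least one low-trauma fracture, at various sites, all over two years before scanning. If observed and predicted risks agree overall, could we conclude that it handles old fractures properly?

Best answer: Only on average. Your comparison merges different histories, so a large error in one group can be diluted or offset by others. Similarly, a neuron firing at two opposite points of a stimulation cycle looks unresponsive once its spike timings are averaged. You could approve a calculator that underrates people with vertebral or repeated fractures.

Canadian FRAX with density does underrate them. Its major osteoporotic fracture probability needs multiplying by 1.3 after a clinical vertebral fracture or two or more fractures, and its hip probability by 1.7 after two or more. A lone hip fracture needs no adjustment.

For Australia, that is only grounds for suspicion. Separate multiple, lone vertebral, lone hip and other single fractures. Within each group, divide observed incidence, treating death as a competing risk, by mean prediction, and see whether the confidence interval excludes one.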